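Red light brightens a nitric oxide dye in retinal pigment cells when their buffer contains pyruvate. Without fuel the light does nothing detectable, and with succinate it dims the signal, possibly because the fuels enter respiration at different points.

Stretched mouse muscle likewise switches on growth signals in buffer with glucose and amino acids, yet makes no detectable extra protein. In complete medium it does, although the ingredient responsible is unknown. In both cases, living cells fail to show an ability in a simplified bath.

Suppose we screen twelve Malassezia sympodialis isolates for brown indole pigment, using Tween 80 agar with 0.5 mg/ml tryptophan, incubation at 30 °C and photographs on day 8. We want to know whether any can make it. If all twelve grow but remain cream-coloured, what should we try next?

These plates offer a starting material and little else, and cells short of supporting nutrients may leave it unused. The agar corresponds to the buffer, and browning to the missing response, so we might dismiss real producers.

In M. furfur, this agar can make capable strains look weak at such doses. Pigmentation depends on strain, carbon and inorganic sulfur as well as nitrogen. For M. sympodialis that is only a suspicion. Unlike the muscle bath, the medium cannot simply be made complete, because extra nitrogen competes with tryptophan.

1. Replate on peptone-free mDixon with 0, 0.1, 0.25 and 0.5 mg/ml tryptophan, including a known M. furfur producer.
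2. Score against tryptophan-free and uninoculated plates on days 4, 8 and 10. Browning would implicate the original medium.
3. Retest pale isolates on glucose, salts and lipid agar containing 0.5 g/l MgSO4, without peptone or ammonium.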